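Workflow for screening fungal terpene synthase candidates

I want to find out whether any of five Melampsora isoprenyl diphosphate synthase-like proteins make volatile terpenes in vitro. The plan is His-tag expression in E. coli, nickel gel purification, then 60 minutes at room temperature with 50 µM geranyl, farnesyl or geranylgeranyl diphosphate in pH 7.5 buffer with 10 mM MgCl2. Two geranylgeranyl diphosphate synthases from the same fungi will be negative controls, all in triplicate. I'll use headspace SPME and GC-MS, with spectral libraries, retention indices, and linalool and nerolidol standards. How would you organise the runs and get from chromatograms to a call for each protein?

Allylic diphosphates can solvolyse in the presence of magnesium, giving linalool, nerolidol and traces of acyclic hydrocarbons, which are also plausible enzyme products. To mislead, this background would have to rival enzymatic turnover and be absent from the controls. An hour at pH 7.5 and room temperature should convert only a small fraction, and the geranylgeranyl diphosphate synthases experience the same chemistry. They also account for host phosphatase carried through purification, which would mainly give geraniol or farnesol. Background therefore sets the detection limit without undermining the screen.

Diterpenes, especially alcohols, enter the headspace less readily than smaller products. SPME can detect substantial production but could miss weak activity, so negatives with geranylgeranyl diphosphate deserve less weight.

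Seven proteins with three substrates in triplicate give 63 assays. These can be arranged in three blocks, each containing every combination plus a buffer-only vial for each substrate. Protein amounts and liquid volumes should match, with starts staggered so that incubation and fibre exposure are identical. Fibre blanks should follow strong samples, and each block should include the standards and an alkane series.

After deconvolution, peaks are aligned by retention index and integrated using consistent ions, such as m/z 69, 93 and 161. Each is compared with the controls for the same substrate. Linalool and nerolidol are confirmed by matching both spectrum and retention to the standards, while library and index matches remain tentative. Peak areas are only semiquantitative because fibre uptake varies between compounds.

The workflow is sound as planned. A protein is called active when a terpene appears in all three replicates clearly above both negative controls, with roughly fivefold being a reasonable preset threshold, or well above noise where the controls have no peak. Smaller consistent excesses are provisional and merit an enzyme dilution series. The remainder are reported as having no volatile product detected under these conditions.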